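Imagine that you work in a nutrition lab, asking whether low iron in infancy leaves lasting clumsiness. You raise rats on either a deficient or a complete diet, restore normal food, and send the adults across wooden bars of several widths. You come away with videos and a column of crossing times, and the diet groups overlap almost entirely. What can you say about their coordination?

So far, you can speak only about speed. An unsteady animal may crawl across as quickly as a healthy one walks. Hide the diet labels and sort every attempt into walking on top, crawling by dragging or clasping, or failing. Divide each rat's walks by all its attempts. Then compare that fraction, times and slips at every width, because perhaps only the middle bars, or only the narrowest, will reveal anything. This idea comes from mice, with inconsistent findings across laboratories, so check whether your crawlers really keep pace on the same bar.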